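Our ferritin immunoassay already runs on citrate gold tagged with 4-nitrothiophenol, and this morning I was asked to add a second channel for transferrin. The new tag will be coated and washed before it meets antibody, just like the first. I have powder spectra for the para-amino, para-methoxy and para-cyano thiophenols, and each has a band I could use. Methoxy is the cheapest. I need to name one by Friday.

Nitro's good behaviour will not carry over to just any thiophenol. It withdraws electrons strongly, which helps the gold stay negatively charged as citrate is displaced. I need another high Hammett σp before considering bands or price. Methoxy (−0.27) and amino (−0.66) are donors and should clump the particles, however polar they are. Cyano (+0.66) qualifies, and its 2225 cm⁻¹ band is well clear of nitro. Since σp only ranks the risk, I will wash a cyano batch beside uncoated gold and look for matching red colour and absorbance afterwards.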